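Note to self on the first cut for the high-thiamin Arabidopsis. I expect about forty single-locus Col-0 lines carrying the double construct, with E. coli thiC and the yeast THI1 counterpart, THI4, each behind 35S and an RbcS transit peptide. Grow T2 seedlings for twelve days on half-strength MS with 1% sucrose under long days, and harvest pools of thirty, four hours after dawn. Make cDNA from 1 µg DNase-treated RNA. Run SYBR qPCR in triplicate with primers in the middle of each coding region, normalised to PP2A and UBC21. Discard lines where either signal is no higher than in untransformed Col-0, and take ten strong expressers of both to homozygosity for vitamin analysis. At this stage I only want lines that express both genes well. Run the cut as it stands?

The first thing that could spoil the ranking is signal from the plant's own THIC and THI1. The bacterial and yeast coding sequences are far diverged from those at the nucleotide level, so ordinary specific primers should distinguish them, and untransformed Col-0 would expose cross-amplification. Primers in the middle of the coding regions also avoid the RbcS sequence shared with the host.

Thiamin feedback is the next thought, but the plant THIC riboswitch lies in the native 3′ untranslated region, and the bacterial one in the leader. Neither should accompany a coding sequence placed behind 35S. Native thiamin gene expression varies through the day, but you are measuring the transgenes, with a fixed harvest time and two sensible references.

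The T2 pools will segregate, with about a quarter of seedlings lacking the insert. Because every line is single-locus, that dilution is the same on average. Thirty seedlings give a sampling variation in mean gene dosage of about 13%, which is small beside the severalfold differences typical of independent 35S lines. It could swap close neighbours, but should not make a weak line look strong.

The Col-0 threshold is lenient, since Col-0 should give essentially no signal and a trace of transgene DNA could exceed it. However, the RNA is DNase-treated, and the real selection is of ten strong expressers, which trace DNA is unlikely to mimic. Silencing could appear in homozygotes, but ten independent lines give reasonable cover. Finally, abundant transcript does not guarantee active enzyme or more thiamin, but you are asking only about expression now, and the vitamin analysis addresses the rest.

Yes, run the cut as it stands. I am confident that it is adequate for picking lines that transcribe both genes well.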